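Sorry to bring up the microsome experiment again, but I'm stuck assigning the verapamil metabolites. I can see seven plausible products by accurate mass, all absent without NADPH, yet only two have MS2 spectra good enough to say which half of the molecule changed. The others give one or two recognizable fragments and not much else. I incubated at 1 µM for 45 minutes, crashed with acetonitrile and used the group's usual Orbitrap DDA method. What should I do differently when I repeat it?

I'd switch to targeted MS2, since the usual DDA method probably collects too few ions or triggers away from the peak apex. Try any leftover extract first.

- Target the seven products by retention time at 30,000 resolution, allowing 100 to 200 ms injection time. Start with stepped HCD at 20, 35 and 50%. Raise it if the precursor dominates, or lower it if only small fragments survive.
- If your Orbitrap is a Fusion, check the MS2 first mass before lowering the energy. HCD fragments above roughly five times that value can be poorly detected, so starting at m/z 50 could weaken 289 and 303. This may not hold on yours, so compare verapamil's heavy fragments with starts of 50 and 90.
- If everything remains weak, incubate at 10 µM alongside 1 µM, with about 0.5 mg/mL protein. Sample at 15 and 45 minutes to help distinguish primary from secondary products.
- Evaporate the supernatant and reconstitute in a fifth of the volume of starting mobile phase, since excess acetonitrile broadens early peaks.

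Compare each spectrum with verapamil's. A shift from m/z 165.091 to 151.075 indicates O-demethylation on the phenethyl side. If 165 stays while 303.207 becomes 289.191, the methyl came from the nitrogen or the nitrile half, and a norverapamil standard helps settle which. Two good fragments may therefore be enough.

Several demethylated isomers share m/z 441.275, so flatten the gradient if they overlap. For anything still ambiguous, try MS3 if available, or report the transformation with its site unassigned.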